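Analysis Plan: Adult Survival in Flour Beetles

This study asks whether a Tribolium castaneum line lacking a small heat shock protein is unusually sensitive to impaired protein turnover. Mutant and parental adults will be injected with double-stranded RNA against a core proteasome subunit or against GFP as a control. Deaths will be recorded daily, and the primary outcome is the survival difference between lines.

Reading equally rapid deaths as equal tolerance could wrongly dismiss the gene, because severe proteasome depletion can overwhelm protected and unprotected beetles alike. We will therefore first inject tenfold RNA dilutions into parental beetles and select two doses that shorten survival clearly but modestly. Suitable amounts are not established for this target. At each dose, we will compare lines by log-rank test and by fractional loss, 1 − (mean target-RNA survival / mean GFP-RNA survival). Early, coincident mortality will trigger further dilution before any negative conclusion.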